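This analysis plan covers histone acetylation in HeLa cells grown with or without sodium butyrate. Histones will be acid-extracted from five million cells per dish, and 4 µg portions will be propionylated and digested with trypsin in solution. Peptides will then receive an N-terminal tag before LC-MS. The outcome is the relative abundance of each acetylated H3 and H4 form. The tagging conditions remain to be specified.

Standard phenyl isocyanate (PIC) labeling falls short when peptides have been extracted from a gel, in which case a 5% stock and 90 minutes are advised. These histones are digested in solution and never enter a gel, and nothing shows that such clean digests need stronger treatment. We will therefore use the ordinary recipe, adding 3 µl of fresh 1% PIC in acetonitrile to the buffered peptides in a fume hood and incubating for 60 minutes at 37 °C. Acidification, desalting, and quantification will follow as usual.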